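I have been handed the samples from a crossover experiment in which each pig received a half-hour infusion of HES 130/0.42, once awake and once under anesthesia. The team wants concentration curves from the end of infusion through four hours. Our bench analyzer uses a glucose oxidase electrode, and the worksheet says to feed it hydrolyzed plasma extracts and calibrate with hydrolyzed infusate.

What does this electrode actually see? It relies on an enzyme, so hydroxyethylated glucose goes uncounted, just as in a cuvette assay. My calibration would hold only if the plasma starch kept its original substitution.

I am tempted to trust each session's first draw. But the pig has been cleaving and clearing starch for thirty minutes by then, and most of the rise in substitution is over. Using each animal as its own control won't restore the absolute concentrations either.

I'll take samples and infusate standards through hot alkali, ethanol precipitation, acid hydrolysis, and neutralization, then split each hydrolysate between the electrode and an o-toluidine total-glucose assay. The curves will come from o-toluidine. I expect them to sit about 15–30% higher from the very first point, and I must not normalize that gap away.

To check for an instrument offset, I'll spike ice-cold blank plasma and process it at once. I don't know whether anesthesia alters the shift, so I'll measure the gap in both sessions.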